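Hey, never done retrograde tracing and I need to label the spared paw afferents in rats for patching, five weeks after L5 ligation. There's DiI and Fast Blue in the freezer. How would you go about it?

I'd use DiI, which survives dissociation well and avoids the UV illumination that Fast Blue needs.

1. Inject 10 to 14 days before patching, a little over three weeks after ligation. Labeling before surgery would also mark L5 neurons that you then injure.
2. Dissolve DiI at about 10 mg/mL in DMSO, spin out any crystals and protect it from light.
3. Under isoflurane, inject about 10 µL intradermally across four or five sites in the plantar skin you test, using a Hamilton syringe and 30 gauge needle. Look for a bleb, since deep injections label muscle afferents. Wait 30 seconds before withdrawing and wipe off leaks.
4. Inject shams identically, because the injection itself causes some inflammation.
5. Trace the sciatic nerve back to identify L4 and dissociate that ganglion alone. L5 axons can grow around the ligature and reach the paw by three to four weeks, so dye alone doesn't prove a cell was spared. Patch within 24 hours, before culture changes excitability much.
6. Find cells with a rhodamine filter, keeping exposures brief to limit phototoxicity.

Try one or two rats first and section the ganglia, avoiding detergent, which strips DiI. Expect only a minority of L4 cells to label. Check L5 too, where labeling at five weeks may well reflect regeneration rather than a faulty ligation.

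If labeling is sparse, add sites and allow the full two weeks. Fast Blue at 1 to 2% is the fallback, and the better choice if you need the red channel.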